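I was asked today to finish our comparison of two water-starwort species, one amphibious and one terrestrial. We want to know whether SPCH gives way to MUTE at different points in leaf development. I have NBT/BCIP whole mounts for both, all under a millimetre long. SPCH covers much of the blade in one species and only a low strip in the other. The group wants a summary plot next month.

A quick plot could present a detection failure as a species difference. That low strip may have single SPCH cells above it, among the MUTE cells, which the dye never revealed. Using the same stain on both plants does not protect me, because the loss need not be equal.

So I will spend the month remapping both genes in both species with tyramide amplification. Separate DIG hybridizations will do for this regional question. Following peroxide treatment and blocking, I will bind anti-DIG and a peroxidase-coupled secondary, then deposit Alexa Fluor 488 tyramide, with sense controls alongside. I need to book the confocal for after the two-day incubation in ClearSee with 1% Calcofluor White.

From full-length stacks, I will locate each outlined epidermal cell holding clustered specks. My vertical axis will be distance from the base over primordium length, and my horizontal axis will be primordium length over mature leaf length. I will also replot without any nondividing petiole. If the strip is still narrow then, I can start interpreting it.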